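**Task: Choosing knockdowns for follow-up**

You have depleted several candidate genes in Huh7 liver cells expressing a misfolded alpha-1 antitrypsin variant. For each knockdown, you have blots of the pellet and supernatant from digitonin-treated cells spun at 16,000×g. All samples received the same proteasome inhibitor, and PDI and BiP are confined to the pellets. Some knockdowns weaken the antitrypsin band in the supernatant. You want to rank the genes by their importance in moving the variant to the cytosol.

**Cause of the signal.** Each supernatant band combines free antitrypsin with any antitrypsin inside vesicles too small to sediment. PDI and BiP reveal broken ER but can overlook these carriers. A knockdown that reduces ER-to-Golgi traffic could therefore top your ranking without affecting membrane crossing, while vesicle cargo could conceal a real hit.

**Remedy.** Rebuild the ranking from cleared extracts.

1. For every knockdown and control, reserve some supernatant and spin the rest at 100,000×g for 30 minutes at 4°C. Retain both pellets.
2. Verify that the cleared liquid contains Hsp90 without ERGIC-53, PDI or BiP.
3. Incubate both supernatants with trypsin, starting at 0.3 mg/ml for an hour at 4°C. Signal that resists digestion until Triton X-100 is added is enclosed.
4. Normalize to cell equivalents and compute cleared supernatant / (cleared supernatant + both pellets).
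5. Rank genes by the fall in this fraction relative to control.

**Limits.** The original bands give only upper bounds, and the excess may differ between knockdowns. Confirm prior ER entry through glycan addition and removal, because impaired import also changes the cytosolic pool.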